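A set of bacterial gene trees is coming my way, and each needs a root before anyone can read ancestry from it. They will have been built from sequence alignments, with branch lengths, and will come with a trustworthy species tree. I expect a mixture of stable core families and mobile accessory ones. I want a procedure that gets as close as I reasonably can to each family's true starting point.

Sorting the families by how much they transfer comes before everything else. Heavy transfer drives parsimonious reconciliation roots toward the tips, and adjusting costs only partly helps. For those families I'll use minimal ancestor deviation (MAD), choosing the root whose branch lengths deviate least from a clock. Moderate transfer also means MAD for me, because my trees are reconstructed.

Where events are rare, I'll reconcile with loss at 1, duplication at 2 and transfer at 5. Accepting the preset 3, or going lower, would cost accuracy: simulated prokaryotic families root better with expensive transfer, even when it happens all the time. Five works, though it isn't an established optimum. Reconciliation's lead over MAD on quiet families is likewise known from simulation and not established for real ones.

If I can't tell where the collection stands, I'll root its widespread families with both methods and count recoveries of a trusted, fairly balanced deepest species split that transfers rarely cross. Should MAD find that split while reconciliation roots sit near the tips, I'll go with MAD.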